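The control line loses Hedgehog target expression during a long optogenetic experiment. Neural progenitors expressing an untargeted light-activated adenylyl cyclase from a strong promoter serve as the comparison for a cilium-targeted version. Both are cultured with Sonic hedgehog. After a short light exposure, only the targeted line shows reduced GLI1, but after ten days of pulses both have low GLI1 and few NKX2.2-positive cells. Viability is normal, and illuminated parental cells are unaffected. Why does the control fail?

Most likely, the control makes enough cAMP to activate the same pathway. Treat a strongly expressed cyclase pulsed for days as an active dorsalising treatment wherever it sits, even if it spares Hedgehog signalling after brief light. The mechanism is unsettled, but sustained cAMP probably spills into the cilium and reaches PKA at its base. Even modest extra GLI repressor formation could prevent induction of NKX2.2, which needs high, sustained Hedgehog signalling. The parental result argues against light toxicity.

The possibilities, in order, are:

1. Excess cyclase activity causes spillover. Use a weaker promoter or sort for low expression, then shorten or space out the pulses. Aim for whole-cell cAMP no higher than in the targeted line.
2. Dark activity raises cAMP throughout the culture. This is a known property of bPAC and worsens with expression. Lower expression or use a variant with less dark activity, such as bPAC(F198Y), and handle cultures under red light.
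3. Prolonged cytoplasmic PKA signalling changes progenitor identity or promotes differentiation, so cells stop responding to Hedgehog. Restrict illumination to the shortest effective window.
4. The enzyme itself enters cilia. Check its tag against ARL13B, and use a membrane anchor verified to stay outside cilia if necessary.

To distinguish these, run all three lines in darkness and at three light doses spanning about tenfold. Measure GLI1 and PTCH1 on days 1, 3, 6 and 10, and cAMP immediately after a pulse, in both compartments if possible. Low GLI1 in the dark control line, relative to its parent, indicates leak. Light-dependent suppression that reverses after 24 to 48 hours of darkness with fresh ligand favours spillover. Persistent suppression suggests changed cell state, so check SOX2, PAX6, TUJ1 and ciliation. Use GLI1 to judge recovery, because NKX2.2 may not return once competence has passed.

Choose the lowest dose that suppresses the targeted line while sparing the control. If none does over ten days, base the compartment claim on the short experiment and the dose responses, and limit it to those conditions. A catalytically inactive ciliary cyclase is a useful additional control, although it cannot establish that location matters.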